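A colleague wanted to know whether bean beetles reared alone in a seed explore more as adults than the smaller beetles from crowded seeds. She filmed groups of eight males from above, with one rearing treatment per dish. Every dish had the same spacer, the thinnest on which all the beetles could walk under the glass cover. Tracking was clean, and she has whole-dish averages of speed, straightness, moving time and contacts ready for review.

Being able to walk does not show that a beetle walks normally. A close cover may disturb larger animals more and imitate a rearing effect. The evidence comes from fruit flies, whose recommended 3 mm height cannot simply be transferred to beetles.

She should film independent groups from both treatments at the present height and a greater one, holding number and lighting constant. For every metric, she should calculate d = (low-cover mean − high-cover mean) / the larger standard deviation, then regress large-beetle d on small-beetle d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. Magnitudes near 0.8 are large even if both treatments share them, whereas 0.2 is small. Edge and centre need separate values, split where the wall's occupancy peak ends, because whole-dish averages can conceal changes.

If height matters, she should raise the cover, watching for parallax. Extra identity swaps should barely affect one average per video, which she can confirm by correcting a few recordings.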